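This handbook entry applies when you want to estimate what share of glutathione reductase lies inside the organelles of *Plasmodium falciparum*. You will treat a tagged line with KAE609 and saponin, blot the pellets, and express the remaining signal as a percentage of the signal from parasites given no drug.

1. Use synchronized trophozoites (about 30–34 h), normal-sodium medium and validated saponin, because unresponsive parasites inflate the share.
2. Compare 0, 100 nM and 1 µM KAE609 for 2 h before applying 0.05% saponin. Cytosolic enzyme can outlast aldolase at 100 nM yet clear at 1 µM, where organellar signals persist.
3. If aldolase remains, check stage and saponin before escalating.
4. Look for a plateau with additional doses, since 1 µM may not separate this protein cleanly, and confirm its location by imaging.
5. Once both checks pass, report 100 × (1 µM signal ÷ no-drug signal).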